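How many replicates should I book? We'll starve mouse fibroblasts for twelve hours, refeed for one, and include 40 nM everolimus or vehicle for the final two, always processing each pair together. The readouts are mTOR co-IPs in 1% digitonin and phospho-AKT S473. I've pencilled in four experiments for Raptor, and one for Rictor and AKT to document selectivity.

Day-to-day variation would be most people's concern, but your pairing already allows for it.

What catches my eye is that an interaction gets a single measurement because the activity associated with it is expected to stay flat. Activity inside cells and cohesion in a lysate can move independently, and a lightly sampled change is easily mistaken for none.

Your lone Rictor blot could miss a shift of 15–35%, the size of many refeeding responses. Beside steady phospho-AKT, it would lead you to claim a selectivity that the co-IP doesn't have.

On this schedule everolimus lowers Rictor recovery as well as Raptor recovery while sparing phospho-AKT, though how is unclear. Book at least four matched biological replicates for everything, reading both partners, phospho-S6 and phospho-AKT from each lysate, and normalising partners to precipitated mTOR. Add a starved dish each time, making twelve samples in all. Refeeding itself raises the Rictor signal by roughly 30%, so that dish helps separate a blocked rise from a loss.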